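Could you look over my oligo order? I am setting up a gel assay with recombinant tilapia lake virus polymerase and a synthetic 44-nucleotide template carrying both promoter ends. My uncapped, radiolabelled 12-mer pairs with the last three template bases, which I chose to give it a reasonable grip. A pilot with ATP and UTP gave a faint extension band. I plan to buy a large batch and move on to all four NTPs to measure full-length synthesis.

In these assays the protein decides which template bases a primer can reach. Counting from the 3′ end, your enzyme holds base 2 in the +1 (incoming nucleotide) site and tucks base 3 into a pocket. A third match therefore seats the primer poorly. Your faint band may vanish once you add CTP, which pairs with base 2 and probably outcompetes the primer.

Before buying in bulk:

1. Make a two-match primer, keeping the rest unchanged.
2. Run both primers with ATP and UTP, then with CTP added, then with all four NTPs. Choose the one whose product persists and lengthens.
3. Include a no-primer lane, which may be blank even though CTP binds. Confirm enzyme activity with a dinucleotide complementary to bases 1 and 2.
4. Check stalled products: length equals primer length plus last template position copied, minus overlap. Misincorporation can add about two nucleotides.

The evidence is qualitative and competition is inferred, so let your own side-by-side gel decide the order.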